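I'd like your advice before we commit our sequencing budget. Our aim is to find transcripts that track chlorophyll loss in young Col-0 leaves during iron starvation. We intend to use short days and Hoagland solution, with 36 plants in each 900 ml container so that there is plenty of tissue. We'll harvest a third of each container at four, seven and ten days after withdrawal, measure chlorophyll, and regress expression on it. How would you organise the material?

Grow four plants per 900 ml container, and harvest whole containers at each date. This holds every plant at 225 ml, within the 100–400 ml advised for pronounced chlorosis. Your design starts at 25 ml, and plants packed that closely yellow less, narrowing the chlorophyll range for your regression. Removing plants as you go would also change the density along with the duration of starvation.

Prepare at least three containers per date and iron treatment, all renewed on a common timetable. Add containers if you need more tissue.

Start withdrawal after three weeks on complete medium, and alter nothing except iron. Sulphate should stay ample. Manganese and zinc should stay undiluted, because some chlorophyll loss results from their accumulation and lowering both reduces it.

At each harvest, freeze young-leaf tissue for RNA and punch five 0.35 cm discs from matching leaves. Shake these in 1 ml of pure acetone in darkness and read the absorbances. Chlorophyll in µg/cm² equals (7.05 × A661.6 + 18.09 × A644.8) × 1 ml ÷ 0.48 cm². Sequence one pool per container and pair it with that container's chlorophyll value.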